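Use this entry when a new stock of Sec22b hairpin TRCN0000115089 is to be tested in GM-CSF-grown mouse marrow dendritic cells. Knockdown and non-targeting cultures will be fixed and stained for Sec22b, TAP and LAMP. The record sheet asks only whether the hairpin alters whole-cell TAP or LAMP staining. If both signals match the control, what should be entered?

Normal TAP and LAMP mislead when taken to show that other compartments are spared, because this hairpin nearly abolishes peripheral IRAP and syntaxin 6 staining in these cells. The sheet concerns only the two stains being measured, so the standard comparison suffices.

1. Confirm Sec22b depletion, so that you are assessing a working knockdown.
2. Stain both cultures together and use identical, unsaturated imaging settings, which keeps intensities comparable.
3. Compare whole-cell TAP and LAMP signals, since these answer the question directly.
4. If they match, enter "No detectable change in TAP or LAMP staining" and sign off the sheet.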